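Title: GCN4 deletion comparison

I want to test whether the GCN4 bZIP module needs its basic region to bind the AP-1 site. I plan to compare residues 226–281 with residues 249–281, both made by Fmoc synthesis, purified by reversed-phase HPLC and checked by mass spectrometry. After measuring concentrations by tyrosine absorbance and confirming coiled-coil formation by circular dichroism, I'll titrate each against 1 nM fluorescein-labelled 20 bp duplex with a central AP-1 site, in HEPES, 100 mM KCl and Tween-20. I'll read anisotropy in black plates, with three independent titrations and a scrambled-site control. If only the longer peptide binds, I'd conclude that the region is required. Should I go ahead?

A deletion comparison can mislead if the shorter peptide fails for some reason other than loss of the region being tested. Residues 249–281 retain the leucine zipper, which folds and dimerizes independently, while losing the basic segment that contacts DNA. They also retain the zipper's tyrosine, so absorbance can give concentrations for both peptides. HPLC and mass spectrometry address truncated or incompletely deprotected products.

Dimerization deserves a closer look, because circular dichroism is usually measured at micromolar concentrations, and the zipper may dissociate at the low end of a titration. Both peptides share that zipper, however, and the longer one can assemble on DNA as it binds. An ordinary titration extending into the micromolar range gives the shorter dimer a fair opportunity. Peptide could also be lost to the plate, but Tween-20 limits adsorption, and there is little reason to expect near-complete loss of only the shorter one.

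Binding might conceivably occur without a visible signal. Yet the short dimer, at roughly 8 kDa, would add substantial mass to a duplex of roughly 13 kDa, and a response with the longer peptide would show that the label can report complex formation. The central site makes direct interference from a terminal fluorescein unlikely. Nonspecific electrostatic binding is moderated by 100 mM KCl and tested by the scrambled duplex. If affinity approaches the 1 nM probe concentration, depletion of free peptide would affect a fitted constant, but not the distinction between binding and no binding.

None of these risks warrants a change, so go ahead as planned. If only the longer peptide binds and it prefers the AP-1 site, I would be confident that the deleted basic region is required for detectable specific binding under these conditions.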